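Opposing changes subtract from each other when pooled, and more sampling won't bring them back. Near the lowest antibiotic dose that stops growth, some susceptible bacteria shift their light-scattering spectra one way and others shift the opposite way. Their mean resembles that of untreated cells, suggesting resistance. Averaging more cells only makes that misleading mean more precise.

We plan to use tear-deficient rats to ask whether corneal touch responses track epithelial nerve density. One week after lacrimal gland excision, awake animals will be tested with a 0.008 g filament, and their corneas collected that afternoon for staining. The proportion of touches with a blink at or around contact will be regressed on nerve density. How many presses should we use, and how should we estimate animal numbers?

Both numbers depend on an outcome that spans two phases, pressure and release. These correspond to the two bacterial populations, except that both occur in one eye and must be separated in time. Nor need they balance. At one week, limited evidence shows that pressure blinking can decline while release blinking carries the total above sham. A large experiment might then confidently associate nerve loss with hypersensitivity, although responses to pressure had fallen. Base the design on pressure blinks, scored apart from release blinks.

1. Film a blinded pilot with ten presses per eye, initially holding for one second.
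2. Distinguish closures starting during contact from new ones within about half a second of removal.
3. Calculate pressure, release-only and combined percentages, checking that shams respond during roughly half the presses.
4. Estimate animal numbers from between-rat variation in pressure scores and nerve density, and use the pressure score in the regression.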